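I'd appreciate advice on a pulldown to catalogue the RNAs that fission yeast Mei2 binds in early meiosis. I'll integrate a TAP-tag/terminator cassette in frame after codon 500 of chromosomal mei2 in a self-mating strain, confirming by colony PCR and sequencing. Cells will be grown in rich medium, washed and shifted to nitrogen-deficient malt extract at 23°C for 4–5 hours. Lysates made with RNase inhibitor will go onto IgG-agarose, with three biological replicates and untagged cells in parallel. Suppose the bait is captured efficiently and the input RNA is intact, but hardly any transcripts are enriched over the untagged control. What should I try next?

Efficient capture and intact input RNA show that the tag works and that the lysate is not badly degraded. Neither shows that the captured protein can bind RNA. Standard C-terminal TAP tagging relies on placing the cassette at the end of the coding sequence, leaving the whole protein intact. Mei2 is 750 residues long, so a tag and terminator after codon 500 remove its final third.

That region contains the third RNA recognition motif, which is critical for binding meiRNA and for meiotic function. The two N-terminal motifs remain, but are not expected to substitute for it. The truncated protein can therefore be expressed and captured well while carrying very little specific RNA, and PCR and sequencing would simply confirm the construct as designed. Because this is the only mei2 copy, the cells should also mate but fail to enter meiosis, so the intended stage would be missing too.

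Another possibility is that native complexes dissociate during washing. That could lose weak partners, but is a less convincing explanation for near-total failure when the essential binding domain is absent. Crosslinking or gentler washes would not restore the missing domain.

The next step is to rebuild the strain with TAP immediately before the native stop codon, or at the N terminus under the native promoter. Confirm a full-length fusion by western blot and check that it supports normal sporulation; the existing strain should produce few or no spores. Then verify meiotic entry at the harvest time by nuclear staining, and test the pulldown by RT-qPCR for meiRNA, the sme2 transcript, before sequencing. Add UV crosslinking only if the functional, full-length bait still gives poor enrichment. The truncated strain is worth keeping as a binding-deficient comparison.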